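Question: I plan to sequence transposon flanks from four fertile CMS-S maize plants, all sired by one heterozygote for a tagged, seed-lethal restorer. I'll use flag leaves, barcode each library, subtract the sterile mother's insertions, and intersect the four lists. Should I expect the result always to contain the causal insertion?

Best answer: Usually, but not always. An intersection is a pass-or-fail rule, and those sacrifice true cases that fall slightly short. Pocket-finding software does likewise when a fixed score rejects real drug-binding sites on receptors, probably because other sites compete for its simulated probes.

Your gene falls short if one plant is fertile for another reason. That happens in CMS-S maize because many genes can mutate to restore pollen, and only restored pollen fertilises. Illustrative exception rates of 2–6% give you roughly an 8–22% chance of deleting the answer.

Keep insertions found in three of four, then genotype a larger family. Confirm noncarriers by PCR and cross them with CMS-S heterozygous carriers. About half defective kernels counts against your candidate, while normal kernels indicate a new restorer and give you no reason to drop it.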